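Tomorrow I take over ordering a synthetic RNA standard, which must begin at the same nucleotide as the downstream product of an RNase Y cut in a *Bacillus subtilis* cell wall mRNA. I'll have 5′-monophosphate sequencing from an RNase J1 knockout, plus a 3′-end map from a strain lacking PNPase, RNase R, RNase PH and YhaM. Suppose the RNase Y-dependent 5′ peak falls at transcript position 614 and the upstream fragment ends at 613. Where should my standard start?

The knockout makes me pause, because I know of a case where its peaks mislead. In *B. subtilis* without RNase J1, the nuclease EndoA and the self-cleaving glmS ribozyme give monophosphate peaks two nucleotides downstream of their cuts, sometimes farther for EndoA. Those cuts leave 5′-hydroxyls, which the adapter ligation cannot capture, so the true first nucleotide goes unseen.

My site belongs to RNase Y, which leaves a monophosphate that can be ligated directly. More decisively, I will have both sides of the break. The strain missing those four exonucleases preserves the upstream fragment's 3′ end at the cut. If the downstream peak had moved by two, there would be two nucleotides unaccounted for between the ends. Positions 613 and 614 leave no gap, so nothing has been lost, whatever produces the displacement at other sites.

That means the ordinary reading is right, and I need neither an offset nor another library. I'll record the cut between 613 and 614 and order a standard that starts at 614.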